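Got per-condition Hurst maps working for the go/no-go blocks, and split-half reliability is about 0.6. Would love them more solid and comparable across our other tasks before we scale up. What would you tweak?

I'd first standardise how much data and which scales go into each estimate, because H from short blocks depends heavily on both. A split-half of 0.6 is a respectable start. If it's uncorrected, it implies about 0.75 for the full data by Spearman-Brown.

Use the same block length, number of volumes and DFA settings for every task, trimming to match where necessary. I'd use linear detrending, with windows from about 8 to 10 volumes up to the shortest block length. Compute fluctuations within blocks and pool them before fitting one slope, so no window crosses a join. Shift block boundaries by about 5 seconds for the haemodynamic lag. If TRs differ, match the scales in seconds.

Keep preprocessing identical and do it on whole runs, with motion, white matter and CSF regression and no low-pass filter. Regress out the modelled task response too, since different trial timings can change H by themselves, and keep the unregressed version as a check. Include mean framewise displacement as a group covariate.

For reliability, the cheapest gain is usually moving from voxels to about 200 parcels, or to networks if that is still noisy. After that, add data. Around 10 minutes per condition is a sensible target, and longer blocks help more than extra short ones because they widen the range of scales. If yours are only 20 to 40 seconds, treat H as a short-scale index, and use whole-run DFA or a wavelet estimator if you need long-range scaling.

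Compare your maps only with similarly cut data, parcel by parcel, since global averages can hide task differences. Joining short task segments tends to raise H above the whole-run value, towards that of similarly cut rest, possibly because it alters the trial rhythm and narrows the scales. This may not hold for longer blocks, so check by fitting your intact runs over both their full range and the block scales.

Before scaling up, cut resting data with each task's timing and run it through the pipeline. Any differences between those mock tasks show the bias from the cutting alone. Then check reliability across runs or days, with an ICC across people for each parcel, since whole-map correlations are flattered by shared anatomy. Check the condition difference as well, because it will usually be less reliable than either map.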